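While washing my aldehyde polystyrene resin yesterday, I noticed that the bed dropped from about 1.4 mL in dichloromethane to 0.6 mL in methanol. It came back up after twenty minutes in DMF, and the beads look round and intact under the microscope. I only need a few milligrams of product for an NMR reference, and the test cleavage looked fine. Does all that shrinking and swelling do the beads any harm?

No, that is normal behaviour. Polystyrene swells in dichloromethane and DMF and collapses in methanol, and the change is reversible. With the bed volume recovered, the beads intact and a good test cleavage, you can carry on with this batch.

The only practical consequence is that reagents and washes penetrate shrunken beads poorly. To get your NMR sample:

1. Swell the resin for 20 to 30 minutes in the reaction solvent before any remaining chemistry.
2. Before cleavage, wash about five times with dichloromethane, allowing a minute for each soak. Leftover DMF weakens dilute TFA and tends to follow the product into the NMR tube.
3. Cleave under the conditions that worked in your test. As a guide, 50 mg of resin at 0.5 mmol/g gives 5 mg of a compound of molecular weight 400 at 50% recovery.
4. Rinse the beads twice with cleavage solution, evaporate the combined filtrates and dry well under vacuum. Keep the beads until you have weighed the product, in case they need a second cleavage.

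If you see singlets near 8.02, 2.96 and 2.88 ppm in deuterochloroform, they are residual DMF.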